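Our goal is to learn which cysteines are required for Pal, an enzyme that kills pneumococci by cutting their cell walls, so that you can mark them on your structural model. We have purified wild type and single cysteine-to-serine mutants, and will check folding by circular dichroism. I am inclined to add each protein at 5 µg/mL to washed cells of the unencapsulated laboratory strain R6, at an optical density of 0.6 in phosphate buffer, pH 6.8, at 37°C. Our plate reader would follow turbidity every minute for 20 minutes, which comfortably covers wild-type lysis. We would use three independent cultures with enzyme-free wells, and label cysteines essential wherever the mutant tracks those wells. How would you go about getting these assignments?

A mutant can track your enzyme-free wells for several reasons, and misfolding is the first to consider. Circular dichroism will catch gross unfolding, and serine is a conservative replacement, so that is reasonably covered. R6 also brings its own autolysin, LytA, which can lower turbidity without Pal. Your blanks measure spontaneous lysis, though, and any amplification of Pal damage would still require some Pal activity, so it should not make an active mutant look dead.

Pal also has to attach to choline in the wall, and free choline carried over from purification could compete. Inhibition takes millimolar amounts, however, and dilution to 5 µg/mL should leave little. Clear wild-type lysis from an equivalent preparation would put that concern to rest.

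The harder issue is what happens between cutting a bond and losing turbidity. A cell keeps scattering light until enough cuts accumulate to rupture its wall, so a slow enzyme can produce a flat trace while working steadily. Suppose wild type causes a visible drop after three minutes. If the delay scales roughly inversely with activity, a mutant retaining a tenth of that activity would need thirty minutes, and you would have stopped reading. A cysteine that merely helps with packing or substrate positioning would then receive the same label as the catalytic nucleophile. Three cultures would reproduce that error faithfully, since all share the same dose and time limit.

I would keep your assay as the first pass, but there is a real risk of overcalling essential residues, and I am fairly sure it warrants two additions. Retest every apparently inactive mutant at about tenfold more protein for up to two hours, with matched blanks to show when autolysis takes over. Alongside, run serial dilutions of wild type to establish the smallest activity you can detect. Send me the cysteines whose mutants remain flat as required, with that detection limit, and those giving delayed lysis as contributing.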